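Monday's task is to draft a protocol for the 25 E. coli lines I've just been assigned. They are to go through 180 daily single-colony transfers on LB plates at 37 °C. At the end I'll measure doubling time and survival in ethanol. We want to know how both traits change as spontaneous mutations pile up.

I need to spell out what "transfer a colony" means. If I leave it vague, I'll probably scoop from the middle, which is the easiest target. In MG1655 on this kind of schedule, large picks from the center yield lines that grow more slowly and survive ethanol and heat better than lines picked from the edge. Both of my traits are affected, and freezing and regrowth don't erase the difference. If our stock is another strain, the outcome is untested, but position still needs controlling.

Why doesn't starting from one cell protect me? That cell's descendants experience different supplies of food and oxygen. Perhaps those conditions select for different traits, or perhaps starved cells mutate differently. I don't have to decide between these ideas, since mixing the colony samples cells by abundance either way. Any mutations peculiar to the center would be diluted, though still present.

I expect mixed lines to grow at rates between those of center and edge lines. I'll call the sampling standardized and avoid the word unbiased, because beneficial mutations remain over-represented in simulations of it.

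Here is my draft:

1. I grow one founding colony, freeze it as the ancestor, and start all 25 lines from it.
2. I draw a cross on each plate before spreading and accept whichever colony grows closest.
3. I collect at 24 hours. Age matters because, from 8 to 24 hours, older colonies cost lines more growth rate per transfer on average.
4. I suspend the complete colony in PBS, vortex it well, and spread a dilution that gives separate colonies.
5. I freeze stocks at transfers 50, 100 and 150 in 25% glycerol at −80 °C, and save the endpoint too.

Step 4 matters most, so Monday's bench sheet will require the complete colony to go into the tube at all 180 transfers.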